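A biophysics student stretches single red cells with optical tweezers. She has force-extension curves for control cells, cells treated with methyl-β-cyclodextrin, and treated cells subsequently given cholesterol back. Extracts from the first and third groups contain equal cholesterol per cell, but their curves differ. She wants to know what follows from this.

Begin with what extraction measures. Cholesterol per cell is a sum, T = R + C + B, where R lies in rim domains, C in central domains and B in the remaining membrane.

Depletion lowers T and abolishes both domain types. Reloading raises T, but nothing requires each term to regain its former value. A larger B can offset an R near zero. Equal totals therefore cannot establish equivalent membranes, and her curves neither exclude cholesterol nor demonstrate nonspecific damage.

Whole-cell fluorescence also discards location, so she needs spatial counts. She should label fresh, live cells from each group with cholesterol-binding mCherry-D4 (0.55 µM, 20 °C, 25 minutes), wash, and image confocally with identical spreading times. For each group, she calculates:

N = (rim spots + central spots) / cell faces scored

f = rim spots / all spots

Recovery requires T, N and f all to match controls, within margins chosen in advance from control variability. The supporting evidence is sparse and comes from filtration, so she should image and stretch the same preparations, treating any agreement as an association.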